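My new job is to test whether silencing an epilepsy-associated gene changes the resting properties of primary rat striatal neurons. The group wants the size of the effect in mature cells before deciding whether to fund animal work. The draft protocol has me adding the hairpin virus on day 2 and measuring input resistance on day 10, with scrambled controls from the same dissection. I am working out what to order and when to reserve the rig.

A quick result from day 10 could say that this gene hardly matters when its effect simply has not reached full size. That would be a poor basis for cancelling the animal work. The scrambled controls would not protect me, because they only tell me the difference at the age I record.

I am thinking of DPP6 in mouse cerebellar granule neurons. Its knockdown changes resting conductance much less at 8–10 days than at two weeks, presumably because the young cells are electrically unfinished. My gene in striatal neurons might behave quite differently, so I cannot just borrow the later date either.

I need enough sister coverslips from one dissection for two rounds. I will measure input resistance in about ten scrambled and ten knockdown cells at days 8–10, then do the same at days 14–18. If both the separation between groups and the control values are similar, day 10 stays. If the separation grows or the controls drift, I will try the main series at days 14–18. I am reserving the rig for both weeks.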